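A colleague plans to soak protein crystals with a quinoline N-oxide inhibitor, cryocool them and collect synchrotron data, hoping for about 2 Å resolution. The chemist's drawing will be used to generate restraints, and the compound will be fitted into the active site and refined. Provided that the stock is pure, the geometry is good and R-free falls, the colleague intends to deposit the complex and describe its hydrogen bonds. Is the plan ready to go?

The plan needs one addition, which is to let the density decide where the oxygen belongs. A ligand added as a quinoline N-oxide can appear in the structure with that oxygen on a ring carbon. Building from the drawing then gives the wrong isomer, with one atom about 2.5 Å out of place. The proposed checks would miss this, because purity describes only what entered the drop, restraints keep the geometry tidy, and R-free barely responds to one atom.

Before building the ligand, remove the waters from the site and calculate a difference map. If the ligand has already gone in, use a simulated-annealing omit map. Orient the ring from its outline and substituents, and exclude a flipped pose. Then find the oxygen. Density adjoining the nitrogen supports the N-oxide, whereas density 1.2–1.4 Å from a neighboring carbon indicates migration. An absence of density settles nothing.

Where migration looks plausible, refine both isomers by the same protocol, each with its own restraints, using about 1.30 Å for N–O and 1.24 Å for the quinolone C=O. Judge them by local difference peaks, oxygen B-factors and hydrogen-bond partners. The contacts of a migrated oxygen must stay out of any explanation of the N-oxide's potency.

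The cause needs pursuing only if the oxygen has moved and the intact complex is required. In that event, compare washed, unexposed crystals with fresh stock by HPLC, since the isomers have the same mass. Finding the isomer shows that it forms without X-rays. Finding only N-oxide points to the beam, and a lower-dose dataset is then the first thing to try.

Should the map fail to separate the isomers, keep the supplied compound and state the uncertainty. With these changes the work should go ahead, depositing the species that the density supports and reporting both the compound added and the compound modeled.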